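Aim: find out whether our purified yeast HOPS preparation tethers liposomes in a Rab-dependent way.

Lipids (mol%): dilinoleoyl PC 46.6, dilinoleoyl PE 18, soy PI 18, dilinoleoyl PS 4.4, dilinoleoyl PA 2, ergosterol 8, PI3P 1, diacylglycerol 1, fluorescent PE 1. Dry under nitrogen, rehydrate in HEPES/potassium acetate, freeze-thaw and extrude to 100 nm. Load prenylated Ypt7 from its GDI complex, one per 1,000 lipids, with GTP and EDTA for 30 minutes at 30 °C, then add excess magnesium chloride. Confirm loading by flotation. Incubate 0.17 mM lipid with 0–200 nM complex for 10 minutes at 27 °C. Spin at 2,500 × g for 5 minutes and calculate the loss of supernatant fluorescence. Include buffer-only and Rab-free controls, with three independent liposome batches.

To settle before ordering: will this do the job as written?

This assay depends on tethered clusters sedimenting while single liposomes stay suspended. Individual 100 nm vesicles will barely move at 2,500 × g in five minutes, which provides the desired low background. Clusters might seem too buoyant to pellet, but HOPS adds considerable dense material. At 200 nM, a complex of roughly 650 kDa supplies about 0.13 mg/mL of protein, comparable to the lipid mass. Large protein-bridged clusters should therefore sediment. Small ones may be missed, so the signal reports extensive tethering instead of every contact.

Rab-independent binding is another possibility, since HOPS has affinity for phosphoinositides, acidic lipids and curved membranes. The mixture, which sums correctly to 100 mol%, resembles vacuolar membrane and contains only 1% PI3P. More importantly, the Rab-free control measures any direct bridging or trapping by aggregated protein, and the titration can reveal a range where Ypt7 is required even if high concentrations bypass it.

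Loading could fail if GDI retained the Rab. However, EDTA promotes nucleotide exchange, GTP-bound Ypt7 binds GDI poorly, and excess magnesium then stabilises the bound nucleotide. Intrinsic hydrolysis is slow on this timescale, and flotation checks membrane association. The stated ratio gives roughly 80 to 90 Rab molecules per liposome at full loading, which is ample for bridging. Clustering caused by magnesium or Ypt7 alone would appear in the samples without HOPS.

Finally, the unsaturated lipids, PE and diacylglycerol make these membranes prone to fusion, but no SNAREs are present, so substantial fusion within ten minutes is unlikely. Drying under nitrogen and the short incubations limit oxidation. Measuring fluorescence left in the supernatant also avoids having to recover a fragile pellet.

None of these risks justifies a change, and the experiment can go ahead as written. It is very likely to answer the question, with a HOPS-dependent loss of fluorescence from Ypt7-bearing liposomes, beyond that seen with Rab-free liposomes, supporting Rab-dependent tethering by this preparation.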